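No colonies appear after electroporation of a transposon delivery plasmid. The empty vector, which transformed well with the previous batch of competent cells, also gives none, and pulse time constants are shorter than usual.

Your new competent cells most likely carry residual salt or medium. A short time constant means the sample is too conductive, and the failed empty vector points away from the transposon construct. Salty DNA is the next possibility, especially if both plasmids were freshly prepared, followed by changed settings or dirty cuvettes.

To separate these, check the settings and use fresh cuvettes to pulse 10% glycerol alone, cells alone, and cells with DNA. At 25 µF and 200 ohms, expect about 5 ms. A low value with glycerol implicates the solution or instrument, while a drop on adding cells implicates the washing. If only DNA lowers it, drop dialyse the prep or use just 1 µL.

For E. coli or similar organisms, remake the cells at an OD600 of about 0.5. Wash three or four times in generous volumes of fresh, ice-cold 10% glycerol, removing all the supernatant even if you lose some pellet. Pulse at 1.8 kV in a 1 mm cuvette and add recovery medium immediately. Two extra washes may rescue the current batch, though I wouldn't build a library with it.

If time constants recover but colonies don't, plate without antibiotic to check survival and test your selective plates with a resistant strain. In future, test pulse one aliquot before freezing the batch, while another wash is still easy.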